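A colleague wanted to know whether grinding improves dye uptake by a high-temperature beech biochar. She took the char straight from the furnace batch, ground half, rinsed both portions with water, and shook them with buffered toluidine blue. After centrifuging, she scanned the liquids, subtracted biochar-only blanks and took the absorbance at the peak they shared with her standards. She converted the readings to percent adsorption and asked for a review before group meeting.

Absorbance at one wavelength tracks residual dye as long as the dye keeps the spectrum it has in the standards. That can fail after biochar is oxidized with nitric acid or harsh nitric/sulfuric acid. Such material can shed brown fragments that seem to bind dissolved dye and displace its band by about 35 nm, an effect that blank subtraction leaves in place.

Her char received only grinding and a water rinse. There was no acid oxidation to generate those fragments, and her samples accordingly peak where her standards do. The ordinary calculation is the right one, and she has no reason to set up chromatography or withhold her figures.

She should keep her procedure of converting each blank-corrected reading with the calibration line and calculating 100 × (C0 − Cf)/C0. Here C0 is the concentration in the dye-only control, and Cf is the concentration remaining after contact with char. She can present the ground and unground means side by side, with replicate scatter, dose, pH and contact time.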